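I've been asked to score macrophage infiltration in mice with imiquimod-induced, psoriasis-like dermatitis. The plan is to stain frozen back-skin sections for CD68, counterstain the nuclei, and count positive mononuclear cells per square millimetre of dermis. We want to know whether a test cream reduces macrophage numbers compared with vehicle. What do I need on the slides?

My score assumes that CD68 plus an unlobed nucleus means a macrophage. That can fail in vaccinia-infected mouse ears, where Ly6G+ cells stain for CD68 and look mostly mononuclear after enrichment. I don't know that imiquimod does the same, but if so, losing Ly6G+ cells could pass for losing macrophages.

I'll co-stain Ly6G and Ly6C in both groups at our endpoint, set thresholds on control sections, and measure how many would-be macrophages are Ly6G+. If hardly any are, I'll keep the simple score. Otherwise, I'll give CD68+Ly6G+ cells their own column.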